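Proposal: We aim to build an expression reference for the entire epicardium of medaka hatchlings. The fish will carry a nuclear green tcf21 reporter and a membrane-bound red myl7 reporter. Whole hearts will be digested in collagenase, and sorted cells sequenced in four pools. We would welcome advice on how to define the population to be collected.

Review: Two labels invite a simple definition, in which a wanted cell has one and entirely lacks the other. Definitions that rigid make their mistakes unevenly, because the real cases that break them tend to have something in common. When port visits are recognised only by a vessel's signal from inside the harbour, the visits lost are those of boats whose transmitters go quiet there.

Here the shared trait could be location. In zebrafish with tcf21:NLS-EGFP and myl7:mCherry-CAAX at 96 hours, some ventricular epicardial cells show unexplained weak red signal. A green-only gate depletes them, probably leaving too much outflow tract. For medaka this is only a suspicion, but if it holds, your reference would misdescribe the tissue.

Please settle it before choosing a gate. Take confocal sections of intact hatchling hearts, with enough sensitivity for dim red, and score green cells for red signal by region. Compare the double-positive fraction with that among live green singlets, using nonfluorescent and single-colour controls. If the double positives are epicardial, include them or collect them separately. If the epicardium lacks red throughout, use the green-only gate.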